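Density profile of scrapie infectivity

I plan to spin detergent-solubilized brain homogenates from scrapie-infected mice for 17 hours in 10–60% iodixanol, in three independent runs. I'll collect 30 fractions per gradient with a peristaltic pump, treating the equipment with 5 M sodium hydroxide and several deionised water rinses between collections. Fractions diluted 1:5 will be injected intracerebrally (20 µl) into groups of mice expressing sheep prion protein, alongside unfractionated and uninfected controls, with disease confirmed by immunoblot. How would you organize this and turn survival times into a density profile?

Incubation time lengthens as prion dose falls, roughly linearly with log dose over much of the range. Survival can therefore measure relative infectivity, provided that it is calibrated for the same strain and recipient mouse line.

Carryover deserves consideration because prions adhere to surfaces and resist routine disinfection. However, 5 M sodium hydroxide is well above the 1–2 M normally used for decontamination, and with adequate contact it should remove several logs of infectivity before the rinses dilute the remainder. A false peak would require residue rivalling the infectivity of a real fraction and emerging at the same position in separate runs. Any surviving trace would more plausibly affect the first fractions collected or cause occasional late cases. Passing the uninfected gradient through the cleaned equipment would check this.

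Mixing between neighbouring fractions within a collection is a separate possibility, since tubing can smear a peak towards later fractions. With tubing volume small relative to fraction volume, this should produce a modest tail without appreciably moving the peak.

The plan is sound as it stands. For each run, record every fraction's density, using refractive index calibrated against the gradient buffer, and assign each fraction its own group of mice. Inoculate a tenfold dilution series of the solubilized, unfractionated material to obtain an endpoint titre and a curve of incubation time against log dose. Record days to a fixed clinical endpoint and the immunoblot-confirmed attack rate, treating survivors and unrelated deaths as censored. Read each fraction's dose from the curve, then correct for the fivefold dilution, the 20 µl inoculum and the fraction volume. Where only some mice become ill, use the attack rate, and where none do, report a detection limit. Finally, plot log infectivity and percentage of recovered infectivity against measured density, align the three runs by density, and compare total recovery with the input. Reproducible peaks give the buoyant density of infectivity under these detergent conditions.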